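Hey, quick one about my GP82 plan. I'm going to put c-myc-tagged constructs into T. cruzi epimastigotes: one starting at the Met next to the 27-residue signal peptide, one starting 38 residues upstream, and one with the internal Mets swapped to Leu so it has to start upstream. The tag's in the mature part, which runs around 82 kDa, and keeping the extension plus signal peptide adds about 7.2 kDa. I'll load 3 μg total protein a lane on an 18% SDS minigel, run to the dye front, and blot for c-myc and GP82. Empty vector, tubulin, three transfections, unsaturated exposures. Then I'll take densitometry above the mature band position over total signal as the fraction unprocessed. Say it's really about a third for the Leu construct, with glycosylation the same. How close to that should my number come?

Probably not close. On that gel you'll most likely see one band, perhaps slightly thickened, and score far less than a third as unprocessed, possibly almost none.

The trouble is the 18% acrylamide. You're trying to separate about 82 kDa from about 89 kDa, a difference of only 9%, on a gel suited to proteins below roughly 30 kDa. By the time the dye reaches the bottom, both forms will still be crowded near the top of the resolving gel. As a rough estimate, they'll be half a millimetre or so apart, which is no more than the thickness of a blotted band. GP82 is also a glycoprotein, so each band will be somewhat diffuse even if both forms are glycosylated alike.

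That means most of the uncleaved signal will fall inside whatever you call the mature band. Your fraction will depend mainly on where you draw the boundary, and a small shift between lanes could move it substantially. Both antibodies recognise both forms, so neither will separate them for you, and replicates and unsaturated exposures can't recover the missing resolution. You could easily conclude that the Leu construct is fully processed when it isn't. Proteins this large also transfer poorly out of 18% gels, which won't help with only 3 μg loaded.

I'd switch to a 7.5% gel, ideally a longer one, and run it until the 50 kDa marker is near the bottom. That should put a few millimetres between the forms. Load the construct that starts beside the signal peptide in the next lane as your mature reference. If the bands are still too broad, treat all the samples with PNGase F to sharpen them. Once you have a distinct doublet, upper band over the sum of both should give you something reasonably near a third.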